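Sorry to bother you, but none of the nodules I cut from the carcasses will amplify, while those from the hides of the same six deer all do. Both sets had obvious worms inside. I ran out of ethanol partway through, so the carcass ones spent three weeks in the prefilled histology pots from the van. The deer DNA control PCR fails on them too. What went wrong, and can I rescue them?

The histology pots almost certainly contained formalin, which crosslinks and fragments DNA. That explains why the deer control fails too. Check the label for formalin, formaldehyde or NBF. After three weeks, short targets may be recoverable, but a full-length barcode is unlikely.

1. Take the nodules out now in a fume hood, wash them in several changes of PBS, and store them in 70% ethanol.
2. Dissect out the worms and extract with an FFPE kit, skipping the dewaxing. Digest with proteinase K overnight at 56 °C, then include the step that reverses crosslinks, usually an hour at 90 °C.
3. Amplify a mitochondrial target of about 80 to 150 bp for 40 cycles, with an equally short deer control and extraction blanks. Try neat and 1:10 template in case of inhibition.
4. Sequence two independent PCRs, since formalin damage can introduce false base changes. Keep the hide extracts and their products well away, as any contamination will amplify preferentially.

Try two or three nodules first. If even the short deer target fails, use the rest for morphology or histology and collect fresh ones from carcasses. Don't assume they match the hide worms, because one deer can carry several species. In red deer, Onchocerca jakutensis comes away with the hide while O. flexuosa tends to stay on the carcass, so your hide sequences alone could miss a species. Next time the ethanol runs out, bag the nodules, keep them cool and freeze them that evening.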